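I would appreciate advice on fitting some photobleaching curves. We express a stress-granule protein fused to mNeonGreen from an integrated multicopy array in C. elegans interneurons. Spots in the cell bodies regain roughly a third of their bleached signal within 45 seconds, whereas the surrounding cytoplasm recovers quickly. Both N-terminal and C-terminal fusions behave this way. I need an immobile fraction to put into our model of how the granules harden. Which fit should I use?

A quick fit would assign an immobile fraction of about two thirds to your protein when it may belong to the tag. Overexpressed mNeonGreen alone can form neuronal foci that recover about this poorly, despite being monomeric in vitro. Both your fusions contain it, and even single-copy expression may leave some foci.

Before modelling, image and bleach unfused mNeonGreen with promoter, expression, neurons and age matched. Also rebuild the fusion with monomeric EYFP carrying A206K, which is diffuse by itself. Compare the two fusions at equal, ideally endogenous, expression. Do not substitute mCherry, as it aggregates too.

Continue if the granules persist with EYFP, are lacking in the matched tag-only line and stain for a granule marker. Then bleach the EYFP granules in about ten animals, correct for background and imaging losses, and calculate recovery = (final − postbleach)/(prebleach − postbleach). Once the curve plateaus, one minus recovery estimates your immobile fraction.

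Evidence on tag foci is sparse, and real granules can be immobile, so let these controls decide what enters the model.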